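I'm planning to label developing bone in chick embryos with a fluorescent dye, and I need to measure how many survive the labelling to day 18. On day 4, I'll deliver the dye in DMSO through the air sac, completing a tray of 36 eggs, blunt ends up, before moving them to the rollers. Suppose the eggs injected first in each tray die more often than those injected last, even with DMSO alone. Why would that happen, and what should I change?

Your first eggs would have spent the longest standing after their injection. Early chick embryos given DMSO through the air sac die more often if they remain upright, even for a few minutes. People know this from doing the work, and it applies to solvent-only eggs as well. You could end up discarding a perfectly usable dye.

The reason has not been tested. The embryo may float just under the air sac and meet concentrated DMSO there. Or the posture and the pool of liquid may strain it physically, regardless of solvent. Because either could be true, minimise upright time both before and after the injection, and don't rely on dilution or another vehicle.

Here is the procedure:

1. Keep the eggs horizontal and turning from the start of incubation.
2. Put melted paraffin and a horizontal rack within reach.
3. Tip one egg blunt end up, pierce the shell over the air sac and deposit 20 µl on the inner shell membrane.
4. Wax the hole and rest the egg on its side straight away, before handling the next.
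5. Return the eggs to horizontal incubation with turning.

Users of this routine get roughly 90% of initially healthy embryos to day 18, though its advantage has never been quantified in a direct comparison.

Should your labelling require a standing period, test it first. Allocate about 20 DMSO-injected eggs at random to immediate laying down and 20 to your longest delay, alongside uninjected eggs kept flat. Have someone candle them to day 18 without knowing the groups. A clear excess of deaths after standing means the delay must go, but leaves the cause open. Poor survival in both injected groups calls for checking volume and technique, or the incubator if uninjected embryos also die, and then repeating. Good survival everywhere rules against only a large penalty, so keep the delay short and uniform. Otherwise, put every egg down as soon as it is sealed.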